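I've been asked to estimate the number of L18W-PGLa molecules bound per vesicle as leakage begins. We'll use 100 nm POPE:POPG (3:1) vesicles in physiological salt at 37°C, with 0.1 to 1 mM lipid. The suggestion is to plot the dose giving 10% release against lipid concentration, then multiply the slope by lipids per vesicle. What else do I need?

Our lipid tops out at 1 mM, where tryptophan spectra can still put about half of this peptide in solution. I can't assume complete binding, so it matters that leakage gives partition coefficients up to eightfold higher than spectra. I suspect steps after binding contribute, though I wouldn't bet against the spectra overlooking some surface-bound peptide.

My first try will be dye-free, blank-subtracted spectra fitted with two log-normal bands, with the free band's position and width taken from a buffer standard. The free amplitude relative to that standard, times its concentration, gives free peptide F. Bound peptide per lipid is then (P − F)/L, for total peptide P and lipid L. I need this at every onset composition, since the spectral coefficient wanders up and down with both concentrations.

Before committing, I'll ultrafilter three of those same mixtures, keeping buffer, temperature and time unchanged, plus a no-lipid sample for recovery. Both estimates get compared with that. I'll multiply the spectral ratio by lipids per vesicle if it holds up, and otherwise use the filtration ratio.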